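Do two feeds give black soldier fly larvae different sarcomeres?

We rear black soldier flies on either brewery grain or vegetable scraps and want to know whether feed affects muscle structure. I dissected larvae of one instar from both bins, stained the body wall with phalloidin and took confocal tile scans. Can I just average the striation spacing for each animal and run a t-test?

Best answer: Match for size first. In Drosophila, bigger larvae have longer sarcomeres even within an instar, so a feed that merely slows growth could seem to alter muscle structure. Choose one identifiable muscle, measure it between its attachments, and compare per-larva averages only within a fibre-length range both diets share. Drosophila workers have used 400–500 µm, but you need your own range. Findings differ between labs and may not transfer, so plot spacing against fibre length beforehand. Note shape and movement too: in fruit flies, Tubby shortens sarcomeres, while reduced contraction can lengthen them.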